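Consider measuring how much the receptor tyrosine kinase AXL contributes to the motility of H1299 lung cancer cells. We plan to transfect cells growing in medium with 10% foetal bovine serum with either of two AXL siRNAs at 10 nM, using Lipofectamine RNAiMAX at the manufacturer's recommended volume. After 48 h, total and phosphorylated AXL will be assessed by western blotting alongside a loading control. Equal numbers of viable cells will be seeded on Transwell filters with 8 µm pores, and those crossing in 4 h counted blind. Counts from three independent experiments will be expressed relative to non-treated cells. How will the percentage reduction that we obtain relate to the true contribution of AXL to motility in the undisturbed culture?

The comparison with non-treated cells captures AXL depletion together with anything else that transfection does. Cationic lipid can stress membranes, and short duplexes can trigger innate responses or silence unintended transcripts, so either could slow cells or alter AXL. However, 10 nM siRNA with the recommended RNAiMAX volume is a mild treatment for a robust line such as H1299. The assay comes 48 h later, equal viable numbers are seeded, and 4 h allows little growth. As a rough estimate, nonspecific effects might shift migration by 10%. That would matter for a 15% reduction but could not explain a halving. Agreement between the two siRNAs argues against sequence-specific artefacts, although it cannot exclude a shared lipid effect.

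Incomplete depletion acts in the opposite direction. If roughly 10–20% of AXL remains, some signalling will persist and the reduction will understate the effect of complete loss. This would become serious only if the remaining receptor sustained much of the activity, which the phospho-AXL blot should reveal.

Handling could also matter, because trypsin can clip surface receptors and washing removes the AXL ligand Gas6. Erasing the difference would require control cells to lose most AXL function throughout the assay. Brief detachment is unlikely to do that, since receptor is replenished and the cytoskeletal state built up over the preceding two days does not immediately reset.

The percentage reduction should therefore be a reasonable approximation of AXL's contribution to Transwell motility, provided both siRNAs strongly lower total and phosphorylated AXL and give similar results. Residual receptor will make it somewhat low and transfection stress may make it slightly high, but neither is likely to dominate a substantial effect. A non-targeting siRNA with the same lipid dose is worth including to measure that small offset, and it should behave much like the non-treated cells.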